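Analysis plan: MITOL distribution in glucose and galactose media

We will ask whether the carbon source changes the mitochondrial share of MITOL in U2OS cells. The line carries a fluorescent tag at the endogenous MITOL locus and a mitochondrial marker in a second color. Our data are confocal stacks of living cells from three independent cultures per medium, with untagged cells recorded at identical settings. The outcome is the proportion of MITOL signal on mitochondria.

The mitochondrial share of MITOL can be underestimated when cells are homogenized, because the protein can detach after lysis, possibly through continued p97/VCP activity. These cells remained intact throughout measurement, so that loss cannot occur and no p97 inhibitor is needed.

We will therefore use standard image quantification. After subtracting background estimated from untagged cells, we will build a mask from the mitochondrial marker and divide MITOL intensity inside it by whole-cell intensity. We will average within each culture and compare the two media, treating cultures as the replicates.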